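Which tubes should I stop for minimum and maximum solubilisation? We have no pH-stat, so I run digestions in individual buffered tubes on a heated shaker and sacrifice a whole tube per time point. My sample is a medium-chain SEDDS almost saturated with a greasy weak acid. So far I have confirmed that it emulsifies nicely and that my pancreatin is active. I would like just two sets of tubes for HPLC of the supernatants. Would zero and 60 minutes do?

Keep zero, provided it means fully dispersed with no enzyme yet. That is probably your maximum, since tiny droplets survive the spin and their drug gets counted. **Stop the other set about 5 minutes after adding pancreatin.**

Using separate tubes doesn't alter the chemistry. Early digestion can pull drug into a heavy oil plus precipitate, and a good share may return within the hour. Your 60-minute tubes could miss the dip almost entirely.

Stagger your starts so each tube gets inhibitor on time. Centrifuge them all the same way, say 9,800 g, 37 °C, 15 minutes, and don't pick up the oil lying on the pellet. Save a well-mixed aliquot beforehand, then calculate 100 × supernatant concentration / total concentration on the same dilution basis.

You should see nearly everything aqueous at zero and much less afterwards. The timing is based on one acid and its salts, though, so try one series at 0, 5, 10, 15, 30 and 60 minutes and use its lowest point. Very surfactant-heavy mixes may barely dip.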